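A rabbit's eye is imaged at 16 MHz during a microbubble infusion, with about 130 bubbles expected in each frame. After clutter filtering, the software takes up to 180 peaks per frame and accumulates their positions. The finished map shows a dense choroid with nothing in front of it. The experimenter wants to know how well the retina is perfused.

Each frame's peaks comprise bright choroidal bubbles, dim retinal bubbles, clutter and noise. If 180 peaks outshine the retinal bubbles, none of those survives, although 180 exceeds the expected count. This crowding is inferred, so test it before blaming anatomy, flow or acquisition.

Reprocess without the cap, changing nothing else. Coherent vessels emerging above the vitreous background mean processing erased them. Uncapping also admits false peaks, so that map is only diagnostic. To quantify perfusion, suppress clutter and subtract the vitreous intensity's standard deviation before localizing, avoiding any cap frames routinely reach.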